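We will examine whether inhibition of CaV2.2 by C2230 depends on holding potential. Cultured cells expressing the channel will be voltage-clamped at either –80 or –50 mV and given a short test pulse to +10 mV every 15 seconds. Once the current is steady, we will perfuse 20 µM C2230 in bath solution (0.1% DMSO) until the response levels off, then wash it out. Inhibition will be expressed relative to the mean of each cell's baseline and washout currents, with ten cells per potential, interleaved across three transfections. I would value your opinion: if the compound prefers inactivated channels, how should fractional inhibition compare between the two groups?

The comparison turns on how much time the channels spend inactivated between pulses. At –80 mV most CaV2.2 channels should be resting and available, whereas at –50 mV a substantial fraction will be inactivated, with the exact amount depending on the auxiliary subunits. A compound that binds that state more tightly draws further channels out of the available pool. Short pulses every 15 seconds add little inactivation of their own, so holding potential should be the main difference between your groups. The smaller starting current at –50 mV is accounted for by normalizing within each cell.

One concern is that rundown or slowly developing inactivation could be greater at –50 mV and pass for extra block. To create a convincing difference, that drift would have to be large during the few minutes of application. You wait for a steady current and bracket the drug response with baseline and washout, which should remove most of it. If washout is incomplete, the reference current will be too low and inhibition somewhat underestimated, but that will be visible in the traces.

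The other concern is that 20 µM could block nearly everything at both potentials and hide the preference. That would require strong block even at –80 mV, where a compound favouring inactivated channels is at its weakest. Nothing you describe suggests this, and you would recognize it immediately and lower the concentration.

You should therefore expect greater fractional inhibition at –50 mV than at –80 mV, calculated as one minus the drug current divided by the mean of baseline and washout. The size of the difference will depend on the two state affinities and the inactivation curve in your cells. Your design is suitable as it stands, and that result would show holding-potential dependence consistent with preferential binding to inactivated channels.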